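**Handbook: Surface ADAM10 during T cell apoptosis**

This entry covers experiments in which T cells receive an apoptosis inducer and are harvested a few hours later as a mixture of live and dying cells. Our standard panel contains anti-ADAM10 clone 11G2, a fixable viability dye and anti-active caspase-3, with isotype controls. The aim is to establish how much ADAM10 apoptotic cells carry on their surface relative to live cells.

Do not make this comparison with 11G2 alone. It can almost stop staining apoptotic T cells even while ADAM10-dependent shedding rises. Exposed phosphatidylserine probably draws its epitope, in the disintegrin domain, too close to the membrane for binding. Isotypes, titration and calibration beads cannot recover a hidden epitope.

1. **Measure abundance without that epitope, because the conclusion depends on this.** Sort intact annexin V-positive and annexin V-negative cells, confirming caspase status in aliquots. Label equal numbers on ice with membrane-impermeant biotin, quench, lyse and capture with streptavidin. Immunoblot for mature ADAM10 under denaturing conditions, which remove the influence of conformation. No-biotin and cytosolic-protein controls reveal nonspecific capture and leaky cells.
2. **Validate a second flow reagent.** Choose an extracellular tag or an antibody to another extracellular epitope. Check it against biotinylation and knockout cells, since it could also be masked.
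3. **Stain cold, unfixed cells to limit trafficking.** Use viability dye and annexin V in calcium-containing buffer, with the two ADAM10 reagents in parallel tubes. Omit annexin V from one tube to detect interference. Then fix, permeabilize and stain active caspase-3.
4. **Gate on dye-excluding cells, because leaky cells admit antibody.** For each reagent, calculate R = (apoptotic signal − apoptotic background) / (live signal − live background). An 11G2 ratio far below the independent ratio supports masking. Similar decreases support real loss.
5. **Test other explanations.** Add 10 µM marimastat from 40 minutes before induction onward, since preserved staining would suggest cleavage. Image tagged or prelabeled ADAM10, since surface staining cannot exclude internalization.
6. **Assess activity separately, because it does not measure abundance.** Measure CD43 release with and without GI254023X.

Masking is inferred from inhibitor work and simplified simulations, so do not assume that abundance stays constant. If only 11G2 is available, report "11G2 epitope accessibility" and state that abundance is undetermined.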